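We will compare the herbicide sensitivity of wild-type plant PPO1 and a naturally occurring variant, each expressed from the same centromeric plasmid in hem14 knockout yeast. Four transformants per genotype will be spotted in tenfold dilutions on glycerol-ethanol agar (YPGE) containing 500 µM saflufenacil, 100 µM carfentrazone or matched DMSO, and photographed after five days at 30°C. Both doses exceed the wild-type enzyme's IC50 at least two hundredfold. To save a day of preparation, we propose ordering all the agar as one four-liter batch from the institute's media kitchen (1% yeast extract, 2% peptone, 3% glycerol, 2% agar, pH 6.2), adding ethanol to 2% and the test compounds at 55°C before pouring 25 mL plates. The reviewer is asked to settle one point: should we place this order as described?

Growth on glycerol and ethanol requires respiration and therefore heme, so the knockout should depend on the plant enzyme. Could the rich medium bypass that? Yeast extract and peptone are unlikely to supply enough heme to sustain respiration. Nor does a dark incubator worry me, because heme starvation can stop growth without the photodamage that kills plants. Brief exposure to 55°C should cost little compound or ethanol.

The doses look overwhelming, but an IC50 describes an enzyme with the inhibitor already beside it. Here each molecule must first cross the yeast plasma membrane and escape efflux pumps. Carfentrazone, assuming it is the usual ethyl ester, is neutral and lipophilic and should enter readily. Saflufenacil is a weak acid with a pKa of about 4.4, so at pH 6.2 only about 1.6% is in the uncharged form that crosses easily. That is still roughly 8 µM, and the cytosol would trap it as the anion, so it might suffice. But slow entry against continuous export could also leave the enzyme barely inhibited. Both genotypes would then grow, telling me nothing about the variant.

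A single batch assumes that one pH suits both compounds, and I have no grounds for that. For saflufenacil I can see which way to move: going well below its pKa, to pH 3, raises the uncharged concentration from 8 to about 480 µM. For a neutral ester, the same argument predicts little change, which might tempt me to acidify everything.

That prediction assumes that pH affects only the compound's charge, and in practice it fails. Carfentrazone inhibits these yeast less at pH 3 than at pH 6 to 7, where 100 µM works. Saflufenacil is more effective in acid, with 500 µM working at pH 3. I could not have reasoned out either the reversal or the sufficient doses. They are experimental findings that rest on little data, and may not carry over exactly to another strain.

I would not place the order as described. I would order separate bottles, using pH 6.2 for carfentrazone and pH 3 for saflufenacil, with the acid added after autoclaving and cooling so that the agar sets. Before dosing the bulk, I would check that wild type fails to grow with each herbicide but grows on DMSO plates of the same pH. Only then would growth of the variant indicate resistance.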